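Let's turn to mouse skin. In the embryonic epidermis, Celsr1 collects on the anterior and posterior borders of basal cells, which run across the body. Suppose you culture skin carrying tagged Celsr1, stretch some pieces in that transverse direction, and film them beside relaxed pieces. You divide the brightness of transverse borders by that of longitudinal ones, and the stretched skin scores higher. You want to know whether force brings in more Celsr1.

Imagine painting bright dashes at a slant on a rubber sheet. Pull it sideways and they swing into line with your hands. Your transverse score goes up, yet you have added no paint.

So we need a measure that ignores which way a cell points. Take one cell, and fit its border intensities to m + a·cos2θ + b·sin2θ, with θ being each border's angle from the body's long axis. The amplitude, A, is √(a² + b²). Do this for every cell in every frame, and only then average. That order matters most, because averaging a and b rewards cells simply for agreeing in direction.

Now compare A and its slope over time, counting embryos as your replicates. Separately, plot |½·atan2(−b, −a)|, which tells you how far the bright borders lie from transverse. If that angle shrinks while A follows the controls, you have evidence of alignment. If A outpaces them, you have a case for recruitment. Laboratories have reached differing answers about force and recruitment, so make both plots for your own tissue.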